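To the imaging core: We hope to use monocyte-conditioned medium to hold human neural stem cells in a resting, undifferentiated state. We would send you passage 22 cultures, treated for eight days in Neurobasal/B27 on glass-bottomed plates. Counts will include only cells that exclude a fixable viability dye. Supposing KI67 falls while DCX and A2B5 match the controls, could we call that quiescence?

Dead cells scored as resting would be the usual objection, but your dye removes them from the count.

The harder problem is that half your claim rests on something failing to happen in a single culture setting. A setting can permit one response and conceal another, so seeing the first doesn't show that the second was detectable.

Your KI67 drop therefore cannot vouch for DCX or A2B5. You might adopt as a resting treatment something that drives differentiation once the base is changed.

For unknown reasons, Neurobasal/B27 can give exactly your proposed pattern by masking differentiation, and passages in the twenties can lose the glial response. The evidence is preliminary, but enough to withhold the word quiescence. Repeat with cells below passage 10 in KnockOut DMEM/F-12 plus 2% B27, alongside Neurobasal/B27, with the same conditioned batch and a known inducer in both. Until then, report flat markers as specific to your medium and passage, and state that masking is possible.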